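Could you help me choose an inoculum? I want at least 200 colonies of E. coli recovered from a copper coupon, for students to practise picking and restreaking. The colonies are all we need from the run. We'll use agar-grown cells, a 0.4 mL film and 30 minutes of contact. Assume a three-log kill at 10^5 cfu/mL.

You will be adding cells to a source that can restock its active agent, so crowding may give less shelter than a binding calculation promises. On copper metal, probably for that reason, the log reduction can barely change from 10^5 to 10^9 cfu/mL, and pre-culture and time count for more. Labs differ on this, so anyone reporting a reduction should check several densities.

You, though, only need to clear a minimum. At 10^8 cfu/mL, an unchanged kill leaves 40,000 survivors, and any shelter would leave more. Either outcome supplies your class. Simply use that dense suspension, plate an ordinary tenfold series, and hand out the plates with well-separated colonies.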